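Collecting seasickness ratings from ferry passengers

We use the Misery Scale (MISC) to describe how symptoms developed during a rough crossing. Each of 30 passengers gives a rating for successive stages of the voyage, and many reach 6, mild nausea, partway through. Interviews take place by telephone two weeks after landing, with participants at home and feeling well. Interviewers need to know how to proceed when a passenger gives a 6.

1. Record the 6 and move to the next question, as most interviewers would. That is the right approach here, because the aim is a complete account of the crossing.

2. Note that the score describes a past event. A 6 calls for immediate action during sustained provocative motion, when mild nausea can turn into vomiting within half a minute. These passengers landed two weeks ago and feel well, so there is no exposure to end and no current nausea to escalate.

3. Continue through the whole voyage. Ending the interview at 4 or 5 would discard the worst symptoms without protecting anyone.

4. Ask whether retching or vomiting occurred, including just after landing. The scale orders symptoms, so an earlier score cannot tell you what followed or how soon.

5. Use ordinary interview consent, including the freedom to pause. The call needs no special arrangements for vomiting.

6. Summarise peak scores with medians and category counts, and label them as recalled, because memory for symptoms and timing is imperfect.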